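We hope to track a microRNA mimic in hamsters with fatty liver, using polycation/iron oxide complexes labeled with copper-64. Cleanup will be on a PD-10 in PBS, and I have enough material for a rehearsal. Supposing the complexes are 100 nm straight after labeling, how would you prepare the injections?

Check size after cleanup. Indium-labeled siRNA complexes on one PEG-coated iron oxide platform leave that column with micron-sized aggregates, though this isn't established for copper.

Rehearse with nonradioactive copper, comparing unfiltered desalted and undesalted portions by light scattering at matching concentration and age. If the pool contains large particles and the main peak stays small, filter at 0.22 µm and recheck. For the indium complexes, filtering clears them at about 20% loss.

Cleanup also dilutes, so measure the final concentration and divide each hamster's intended amount by it to set the volume.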